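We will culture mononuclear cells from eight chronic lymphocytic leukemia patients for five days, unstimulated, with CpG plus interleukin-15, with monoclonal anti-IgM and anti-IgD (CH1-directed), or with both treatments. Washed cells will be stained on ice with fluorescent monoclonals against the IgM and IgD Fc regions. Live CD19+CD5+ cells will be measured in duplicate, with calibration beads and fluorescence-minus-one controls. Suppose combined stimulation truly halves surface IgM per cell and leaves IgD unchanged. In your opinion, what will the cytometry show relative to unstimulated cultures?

Let's sketch the receptor and mark where everything binds. The stimulating antibodies sit on CH1, in the Fab arms, and some will remain there after washing. Could they block our stains? The staining antibodies bind the Fc regions, separated from CH1 by the Cμ2 domain in IgM and by a long hinge in IgD. To mimic a halving, leftover antibody would have to obstruct about half the staining sites from a different part of the molecule. That is unlikely with these separate epitopes. Crosslinking also drives internalisation, but that is real loss of surface receptor and is already included in our supposition.

Next we ask what CpG and interleukin-15 do besides signalling. They make the cells enlarge and divide, which raises autofluorescence and can alter nonspecific binding. Since CLL cells carry little surface immunoglobulin, extra background could make the fall look smaller. Fluorescence-minus-one controls for each condition let us subtract the autofluorescence, and Fc-receptor binding of typical mouse monoclonals should be small beside the specific signal. Cytometry measures total fluorescence per cell, so enlargement does not itself dilute the reading, provided that our scatter gate includes the blasts.

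Finally, could handling change the surface? Washing removes secreted IgM that might soak up the stain, and staining on ice largely stops further internalisation and recycling. The live CD19+CD5+ gate excludes sticky dead cells and other mononuclear cells, while the beads keep the fluorescence scale comparable between runs.

We should therefore see background-corrected surface IgM at about 50% of the unstimulated value after combined stimulation, with IgD at about 100%, comparing each patient with their own control. The supposition does not fix the results for either treatment alone.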